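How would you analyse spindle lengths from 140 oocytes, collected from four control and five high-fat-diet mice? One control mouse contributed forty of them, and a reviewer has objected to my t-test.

I would fit a linear mixed model with diet as a fixed effect and mouse as a random intercept. The reviewer is right if your t-test pooled the oocytes, because diet was assigned to mice, giving you nine independent units.

- In R, load lmerTest and fit `m <- lmer(length ~ diet + (1 | mouse), data = d)`. Then use `summary(m, ddf = "Kenward-Roger")`, which needs pbkrtest and corrects for the small sample. Expect roughly seven degrees of freedom.
- Keep all forty oocytes from the large contributor, as the model accounts for unequal numbers. Check that omitting that mouse gives a similar estimate.
- Inspect the residuals, and log-transform if spread increases with length.
- Report the difference in micrometres with its 95% confidence interval, P value, and numbers of mice and oocytes.

A Welch t-test on the nine mouse means is also valid, and is my fallback if the model gives a singular fit. Avoid Mann-Whitney here, since it has little power with four against five.

For the figure, show oocytes as faint points coloured by mouse, with mouse means on top. If significance disappears, report the estimate as uncertain. More mice will tighten it much more than extra oocytes will.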